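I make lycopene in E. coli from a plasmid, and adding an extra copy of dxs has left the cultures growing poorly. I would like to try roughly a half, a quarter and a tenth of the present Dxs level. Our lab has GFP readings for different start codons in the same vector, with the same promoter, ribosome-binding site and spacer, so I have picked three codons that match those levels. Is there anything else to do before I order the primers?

Order a degenerate primer instead, with N at all three positions of the dxs start, and let lycopene output choose the codon.

Your readings describe GFP. On another coding sequence, a codon's strength can shift severalfold in either direction, even with identical upstream DNA, probably in part because the mRNA folds differently. Even the common starts can change rank, so your three picks could be out of order and miss the useful range.

First look for in-frame starts in the opening codons of dxs, since these could keep expression going whatever you substitute. Then build the pool and sequence it to confirm an even mix of bases. If a fraction f of variants is acceptable, n colonies contain one with probability 1 − (1 − f)^n. With three acceptable codons out of 64, 100 colonies give you 99%.

Compare lycopene and biomass with your current strain, then sequence, rebuild and retest the best clones. Keep odd codons that perform well, and measure Dxs protein before saying that you lowered it.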